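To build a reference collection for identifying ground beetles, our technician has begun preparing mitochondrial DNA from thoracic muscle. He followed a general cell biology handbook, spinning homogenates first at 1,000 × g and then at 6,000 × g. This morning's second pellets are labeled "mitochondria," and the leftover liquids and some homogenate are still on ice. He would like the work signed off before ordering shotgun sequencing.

The tubes to protect are the leftover liquids. He should centrifuge the 6,000 × g supernatants at 13,000 × g for 10 minutes at 4 °C and extract the resulting pellets.

His labels assume that the first spin removed the nuclear DNA. In moth thorax, plenty escapes and sediments in the second, so that fraction offers no advantage over untreated homogenate and may be worse. Going straight to 13,000 × g would probably just collect the contamination along with the mitochondria.

Whether beetles match moths needs checking. He should amplify a mitochondrial gene and a single-copy nuclear gene by qPCR from both pellets and the homogenate. With ΔCt defined as nuclear Ct minus mitochondrial Ct, enrichment is 2^(pellet ΔCt − homogenate ΔCt). A value near or below one means nothing was gained.

Before processing the collection, he should compare second spins of 2,000, 4,000, 6,000 and 8,000 × g, finishing each at 13,000 × g. Approve whichever gives the cleanest final pellet with adequate DNA, subject to pilot sequencing.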